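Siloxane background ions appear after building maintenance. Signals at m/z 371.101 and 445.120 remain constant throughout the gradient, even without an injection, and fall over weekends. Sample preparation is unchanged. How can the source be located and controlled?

The likeliest source is laboratory air entering the ion source. These ions match the protonated cyclic siloxanes D5 and D6, and their independence from the gradient and injection points away from the samples and column. The weekend fall suggests a link to ventilation schedules or occupancy.

There are three causes worth considering, in this order:

- New silicone sealant, coatings or polish may be outgassing, possibly elsewhere on the same air supply. Ask facilities what was used and where, then remove it or ventilate while it cures, which can take weeks.
- Altered airflow may be bringing in vapour from deodorants, hair products and hand creams, which are common D5 sources. Have the fresh air supply and room pressure restored, direct vents away from the instrument and limit these products nearby.
- The nitrogen supply may be contaminated, especially if its compressor draws room air or the lines were serviced. Replace the carbon filters and any new silicone tubing, and move the intake to cleaner air.

For the quickest distinction, infuse clean solvent with the LC bypassed and monitor both ions. Gently flush the area around the source with cylinder nitrogen or carbon-filtered air, keeping the room ventilated and the exhaust clear. A fall within minutes implicates room air. If nothing changes, feed the source from a high-purity nitrogen cylinder, where a fall implicates the usual gas supply.

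Then log the ions from Friday to Monday. Steps at ventilation switching times suggest the building, while rises as people arrive suggest personal products. Holding a suspect material near the source air intake can confirm it.

If you cannot remove the source, check the enclosure seals and supply carbon-filtered air around it, since HEPA filters do not capture these vapours. Clean the ion source only if the background persists with clean air and gas.

Meanwhile, put both ions on your MS/MS exclusion list. If QC sensitivity is unaffected, keep running, and consider using 445.1200 as a positive-mode lock mass.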